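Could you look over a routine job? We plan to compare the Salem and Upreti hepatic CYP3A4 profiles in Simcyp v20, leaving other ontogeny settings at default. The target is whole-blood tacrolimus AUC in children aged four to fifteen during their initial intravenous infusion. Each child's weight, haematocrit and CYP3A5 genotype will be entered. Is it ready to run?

Red-cell binding is the usual worry with tacrolimus, and individual haematocrits cover part of that, though binding capacity may also vary between children.

Your plan does resemble one in which a preset component passes its error to the component being judged. In v20, Salem carries a maturing intestinal curve and Upreti carries no intestinal ontogeny. With oral tacrolimus, too little gut activity can inflate AUC about twofold and get the liver blamed. Labs differ on this, so oral models need their own check.

That error requires the dose to cross the gut wall on its way in, and an infusion goes straight into the blood. Run both profiles as planned. Calculate predicted over observed AUC for each child, regress it on age, and prefer the profile with low absolute average fold error and a slope near zero.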